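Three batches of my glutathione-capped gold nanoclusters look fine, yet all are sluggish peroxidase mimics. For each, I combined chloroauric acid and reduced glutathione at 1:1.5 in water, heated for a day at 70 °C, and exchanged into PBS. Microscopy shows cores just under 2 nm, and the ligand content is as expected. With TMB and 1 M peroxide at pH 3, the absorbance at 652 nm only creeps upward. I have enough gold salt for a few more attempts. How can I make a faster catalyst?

The biggest improvement should come from adding base before you heat. Left alone, your reaction runs at about pH 2, and raising it to 10 gives around 30 times the activity. Further size or ligand measurements will not help, because slow and fast clusters look much alike on both.

To 14.72 mL water, add 2.00 mL fresh 20 mM HAuCl₄, followed quickly by 3.00 mL 20 mM glutathione. Add 280 µL 1 M NaOH and verify that the pH is close to 10. Stir at 500 rpm and 70 °C for 24 hours, with a small unadjusted control beside it. Give both your usual PBS exchange.

Leave your assay at pH 3, as activity drops toward neutrality. Load equal amounts of gold, fit the early linear part of each trace, and subtract the cluster-free rate. Dilute if the curve bends early.

The evidence is narrow, and pH 10 may not be the optimum. If your improvement is modest, recheck the starting pH and try several NaOH doses, choosing by rate rather than glow.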